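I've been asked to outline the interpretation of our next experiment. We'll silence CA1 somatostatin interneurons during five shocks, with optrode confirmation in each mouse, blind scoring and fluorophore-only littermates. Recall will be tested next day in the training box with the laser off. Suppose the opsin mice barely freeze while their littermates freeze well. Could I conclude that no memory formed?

Most people would first ask whether the cells were really silenced, but the recordings will answer that.

What bothers me is that we impose a state for acquisition and then ask for recall without it. If that state becomes part of the route to the memory, an animal that learned can look just like one that didn't. In our case, pyramidal cells freed from dendritic inhibition would probably be drawn into the trace, and with inhibition restored, the box might not activate them. I'd be counting inaccessible fear as nonexistent.

So that result alone wouldn't support the claim, since fear learned under somatostatin silencing can surface under the same silencing. Reports conflict, which means I need to check our preparation.

Before the laser-off test, I'll put each mouse through two minutes off, three on and two off, with training light settings and no shocks. I'll use both an unfamiliar box and the training box, with half the mice starting in each. My measure will be freezing under light minus freezing in the first off period, compared with littermates and with added opsin mice shocked without light.

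A reversible rise confined to the paired group would show a stored association, though not necessarily one that includes the context. Only if freezing stays low everywhere will I write "consistent with impaired formation or consolidation".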